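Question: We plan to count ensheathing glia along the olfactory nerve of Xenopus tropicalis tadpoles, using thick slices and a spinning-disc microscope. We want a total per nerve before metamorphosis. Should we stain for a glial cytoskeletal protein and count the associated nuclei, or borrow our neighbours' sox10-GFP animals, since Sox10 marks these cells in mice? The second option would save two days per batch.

Best answer: Those two days are saved by assuming that a marker picks out the same cells in a new animal. When that assumption fails, the images rarely warn you, because a labelled minority can look just as crisp as a complete population.

Your total would be the number of cells expressing a transgene, and a close relative gives reason to suspect that it would be far too low. In larval Xenopus laevis, sox10-GFP can label only a few round, mostly superficial cells in this nerve, even after anti-GFP staining. Their identity and the reason are unknown. Vimentin instead reveals the fusiform cells around the axon bundles, roughly 300 throughout each nerve.

Findings differ between labs, and your species may differ too, so take the staining route and validate it. Start with a one-hour fixation, 300 µm horizontal slices, and anti-vimentin at 1:250 for two nights at 4°C, with a nuclear stain. Label the axons by nasal dextran electroporation about three days before fixing, and check in cross-section that the stained processes enclose them. Include a few of your neighbours' animals, and adopt the reporter only if those wrapping cells are consistently green.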